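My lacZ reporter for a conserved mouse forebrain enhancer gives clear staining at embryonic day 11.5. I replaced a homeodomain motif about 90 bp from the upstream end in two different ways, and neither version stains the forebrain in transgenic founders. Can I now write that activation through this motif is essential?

First truncate past the motif and its neighbors, preferably at two endpoints, and compare with your existing constructs. Both replacements might disrupt a local complex that then disables the whole enhancer.

Weaker staining after truncation supports activation. Retained staining means the remainder can manage without it. To learn why, invert 50–80 bp around the motif in mutant and unmutated versions. If both stain, disruption is favored.

Truncation might instead remove an activator and a repressor together. Before discounting activation, especially without inversion rescue, mutate flanking sites alone and with your replacement. Enhanced or restored staining suggests repression.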